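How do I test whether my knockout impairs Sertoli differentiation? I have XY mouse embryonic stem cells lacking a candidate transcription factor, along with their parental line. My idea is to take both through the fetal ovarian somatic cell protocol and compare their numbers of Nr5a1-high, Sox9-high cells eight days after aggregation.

Even your parental cells will become female-like, with or without extra FGF9, leaving almost no Sertoli-like cells for a knockout to lose. Retain 14 μM CHIR99021 for the first two days to induce Nr5a1. On day 4, give both genotypes the WNT inhibitor IWR1 at 20 μM, with 20 ng/mL BMP4 and 2 ng/mL FGF9, and include vehicle controls. Evidence across different lines is thin, so check your parental cells on day 8. Interpret the knockout only once IWR1 raises their double-positive count and, in Nr5a1-positive cells, raises Amh and lowers Foxl2.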